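How far does a marker's reputation travel? I've been reading that Acta2, a sign of activated fibroblasts in mammalian hearts, misleads in surgically injured zebrafish. When an inhibitor stalls regeneration, the additional Acta2-positive cells lack a fibroblast reporter. Evidently specificity has to be established wherever it is used.

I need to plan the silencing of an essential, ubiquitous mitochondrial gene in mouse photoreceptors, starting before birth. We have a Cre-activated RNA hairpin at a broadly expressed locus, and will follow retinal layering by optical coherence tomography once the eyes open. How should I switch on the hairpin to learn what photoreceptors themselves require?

My Cre driver will be my Acta2, the only thing vouching for cell identity. If it includes other tissues, I'll charge their failure to photoreceptors. A second label can correct a heart count, but I must prevent the damage beforehand.

The 12-kb Crx-Cre also recombines in pigment epithelium and brain, probably explaining its whorled retinas and sick mice when both cytosolic HSP90s are deleted. The 219-kb BAC-Crx-Cre blocks outer segment formation in that deletion without disturbing layering or growth. A partial knockdown might be better tolerated, but I'll choose the BAC line. Before imaging, I'll look for reporter-positive photoreceptors beside negative epithelium in a tdTomato cross, and stain sections to locate the knockdown.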